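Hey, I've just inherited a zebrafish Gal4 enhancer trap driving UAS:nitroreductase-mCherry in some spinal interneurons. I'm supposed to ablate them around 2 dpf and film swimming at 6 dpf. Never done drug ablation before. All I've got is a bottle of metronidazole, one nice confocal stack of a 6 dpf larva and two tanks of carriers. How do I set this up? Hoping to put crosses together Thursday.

Go ahead on Thursday, but treat this clutch as a pilot. The main unknown is whether your cells express at 2 dpf, since a 6 dpf stack can't tell you that. Set up six to eight pairs. Friday's eggs will be 2 dpf on Sunday and 6 dpf on Thursday, so book the microscope for the weekend.

Raise them at 28.5 °C, and on Sunday dechorionate and sort for bright, even mCherry, since UAS lines often become patchy. Check heart, muscle and brain too, because anything red is a target. If the interneurons aren't labeled yet, treat later.

Make fresh 10 mM metronidazole, which is 86 mg in 50 mL of embryo medium with 0.2% DMSO. It dissolves slowly, so shake it well. Treat from 48 to 72 hours in foil-wrapped dishes, as the drug is light sensitive. Use about 20 fish in each of four groups: mCherry-positive and negative siblings, each with drug or DMSO alone. The treated negatives reveal any effect of the drug itself on swimming. Wash three times and return them to a normal light cycle. Skip PTU, which can affect behavior.

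Image the same segments in a few individually housed fish before treatment, a day after washout and at 6 dpf. Count intact cell bodies, since red debris lingers. That last count matters because larvae can add or regenerate spinal neurons within days.

For filming, use larvae with inflated swim bladders, recording how many you exclude per group. Give them 20 minutes to settle, and keep temperature and time of day constant. About 30 frames per second will do for distance traveled, but tail kinematics need 300 or more.

If killing is weak, extend treatment to 48 hours, because going above 10 mM mostly adds toxicity. If the negatives look sick, drop to 5 mM or try ronidazole at about 2 mM, which is usually better tolerated. If the cells come back, treat from 4 to 5 dpf and film after a day's washout.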